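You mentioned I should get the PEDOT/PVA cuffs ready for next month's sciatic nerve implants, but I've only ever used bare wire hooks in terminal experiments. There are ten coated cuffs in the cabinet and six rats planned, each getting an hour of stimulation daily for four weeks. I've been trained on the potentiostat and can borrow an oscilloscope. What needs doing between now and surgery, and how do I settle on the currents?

Test all ten cuffs now, sterilise them with time to spare, and set the currents from each rat's own threshold after implantation. Aim for six implants, two spares and two test cuffs.

This week, check for cracks, flaking and fit, since the cuff should sit loosely around a nerve about 1 to 1.5 mm across. Soak overnight in PBS, then record impedance and CVs from −0.6 to +0.8 V against Ag/AgCl at 100 mV/s. Next, apply cathodic-first, charge-balanced pulses of 100 µs per phase with a short interphase gap, watching the contact against the reference on the oscilloscope. Use an isolated stimulator. Raise the current until the potential in the gap approaches −0.6 V, which marks that contact's limit, or until you comfortably exceed your needs. Find the actual limit on both test cuffs.

In week two, rinse in deionised water, dry and sterilise with ethylene oxide, allowing full aeration. Avoid autoclaving. In week three, fully rehydrate the test cuffs and repeat the same measurements, including the current ramp, because drying and sterilisation are likely to lower the limit even if the CVs look unchanged. Use these limits as your baseline, and scale the other cuffs' earlier values by the same ratio as an estimate. Pulse one test cuff for the study's full 28 hours, and use the other to practise placement, tunnelling and strain relief on a cadaver, as leads and connectors are the usual failures. Confirm that your approval, analgesia plan and survival surgery training are in place. Soak the implants in sterile saline the night before.

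At surgery, start near 20 µA and step up to the first twitch, typically at tens to a few hundred microamps. Repeat after about a week's recovery. For motor activation, twice threshold at 20 Hz is a reasonable starting point, provided it suits the study's aim and the rat shows no distress. Stay below about half the post-sterilisation limit, and if that is too little, try 200 µs phases and remeasure both threshold and limit. Recheck polarisation in the rat at your chosen settings, since limits are usually lower in tissue.

Check impedance before each session and thresholds weekly. A gradual early rise is usually encapsulation, whereas a sudden jump means you should check the connector and lead before turning up the current.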